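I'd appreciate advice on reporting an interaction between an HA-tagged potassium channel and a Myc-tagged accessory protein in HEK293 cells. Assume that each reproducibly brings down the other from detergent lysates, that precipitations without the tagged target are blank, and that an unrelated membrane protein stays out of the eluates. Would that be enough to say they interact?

Yes, it would. Concern arises when one pull-down succeeds and its reverse fails. True subunits of the ER membrane protein complex in insect-stage *Trypanosoma brucei* often behave that way, with results differing by lab, so a failed reverse experiment is poor grounds for rejection.

Your scenario has successful recovery from both ends and clean controls, leaving no such failure to account for. Present the two precipitations with their inputs and control lanes, give the lysis conditions, and report that the channel and accessory protein interact.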